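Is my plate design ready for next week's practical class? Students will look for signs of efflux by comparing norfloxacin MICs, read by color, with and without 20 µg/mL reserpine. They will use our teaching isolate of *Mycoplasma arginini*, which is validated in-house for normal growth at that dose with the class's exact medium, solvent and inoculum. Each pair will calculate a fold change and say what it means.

Yes, it is. The dose becomes a problem when it suppresses growth without antibiotic and so could mimic efflux inhibition. That is why 5 µg/mL is used for the ATCC 25934 lineage of *M. hyopneumoniae*. Your validation shows that this isolate tolerates 20 µg/mL under the class conditions.

Have students match the solvent, confirm that reserpine-only, solvent-only and untreated controls turn together, and divide the MIC without reserpine by the MIC with it. A reproducible ratio of four or more suggests efflux. Keep the dose at 20 µg/mL.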